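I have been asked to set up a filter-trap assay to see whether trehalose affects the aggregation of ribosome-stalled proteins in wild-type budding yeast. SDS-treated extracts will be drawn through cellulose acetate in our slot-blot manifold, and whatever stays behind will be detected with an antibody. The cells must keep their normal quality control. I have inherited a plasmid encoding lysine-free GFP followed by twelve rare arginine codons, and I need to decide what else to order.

My worry is a row of blank slots. Losing lysines lets stalled chains evade Ltn1 and gain CAT tails, but that does not guarantee aggregates. Lysine-free GFP accumulates poorly, perhaps through misfolding, and with this stall its aggregates can be undetectable in plain extracts. A filter cannot trap what is barely there.

I need a carrier that stays abundant, so I will order HA-tagged Protein A ZZ with every lysine changed to arginine, using yeast-preferred codons and keeping the tag and junctions lysine-free. A hammerhead ribozyme and in-frame GFP will follow, with no intervening stop. Carrier and stall have not been assessed separately, so I will keep both.

I also need the lysine-containing version and stop-codon controls for each. If the lysine-free stop control is much weaker than its partner on a western, the carrier is suspect.

I will clear at about 1,000 g for five minutes, since 16,000 g pellets aggregates. The filter readout needs piloting, so before testing trehalose I will check that untreated cells give a signal, matched by a slow smear on a whole-gel blot, and that deleting RQC2 removes both.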